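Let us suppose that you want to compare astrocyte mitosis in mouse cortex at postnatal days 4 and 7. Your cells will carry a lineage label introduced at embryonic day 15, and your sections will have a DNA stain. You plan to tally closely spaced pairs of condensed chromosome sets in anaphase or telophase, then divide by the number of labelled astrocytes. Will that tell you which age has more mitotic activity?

Yes, it will. Pair counting misleads when closeness is the only evidence of division, because sister astrocyte nuclei are still commonly found together at three weeks, well after proliferation has declined. But look at what you are scoring here. Chromosomes in anaphase or telophase belong to a mitosis that was under way at fixation, whether or not the cell would later have split. So count each figure once, divide by the labelled astrocytes examined in that animal, sample the same depths throughout, and compare the two ages as planned.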